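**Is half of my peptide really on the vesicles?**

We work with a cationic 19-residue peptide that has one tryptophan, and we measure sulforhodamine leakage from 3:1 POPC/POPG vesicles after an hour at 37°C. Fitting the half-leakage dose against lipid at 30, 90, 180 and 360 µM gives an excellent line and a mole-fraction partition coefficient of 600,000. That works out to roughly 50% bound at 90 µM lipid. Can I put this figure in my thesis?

**Best answer**

Quoting 50% could substantially overstate binding. Leakage coefficients are apparent and can run severalfold above tryptophan values despite excellent fits. How generally this holds is unknown, so test your peptide.

Recreate your incubations without dye, excite at 280 nm and subtract vesicle backgrounds. Fit two log-normal emission bands, locking the free band's position and width to a lipid-free reference. Free peptide equals the reference concentration times the free-band amplitude ratio, sample over reference. Subtract this from the total to get bound peptide. Repeat across doses and lipid levels, as the coefficient can move up and down with both.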